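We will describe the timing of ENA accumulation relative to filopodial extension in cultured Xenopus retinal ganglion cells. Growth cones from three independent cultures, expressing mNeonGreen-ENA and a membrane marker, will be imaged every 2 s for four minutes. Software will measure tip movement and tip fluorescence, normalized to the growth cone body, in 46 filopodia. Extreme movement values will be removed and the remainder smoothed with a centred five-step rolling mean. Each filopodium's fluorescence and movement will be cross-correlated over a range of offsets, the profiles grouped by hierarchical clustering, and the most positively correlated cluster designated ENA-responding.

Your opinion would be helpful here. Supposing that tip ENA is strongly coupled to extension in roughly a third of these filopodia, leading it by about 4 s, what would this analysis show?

If I imagine this analysis ending in a wrong answer, my first suspect is the selection step. Clustering always produces a most positively correlated group, and agreement across three cultures would not expose that. Could chance rival the supposed coupling? A full trace has about 120 frames, or roughly 25–40 independent observations after smoothing, giving chance correlations with a spread of about 0.15–0.2. Searching across offsets could produce peaks of 0.3–0.4, but strong coupling of perhaps 0.6 or more, at a shared lag in about 15 filopodia, should stand clear. Short traces are the likeliest to be misassigned.

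Next I wonder whether smoothing could create or erase the lead. The window covers five frames, while the lead is only two. Because it is centred, however, it broadens the correlation peak without systematically shifting it. Correlation will remain high at zero offset, and individual peaks may wander by a frame or two, but the group average should remain on the leading side.

I also consider whether tracking errors could link the signals, since a misplaced tip changes both measured brightness and movement. That would mainly affect the same or adjacent frames. With outlines taken from the membrane marker and extreme jumps removed, I doubt it could overwhelm strong coupling, provided the removed values stay as gaps in the time series.

I therefore expect the analysis to recover an ENA-responding cluster of roughly 15 filopodia, with a broad positive peak where fluorescence precedes movement by about 4 s, give or take a frame. The others should show weak or inconsistent profiles. I would repeat the whole procedure on time-shifted traces to show how far the cluster exceeds what selection alone produces, and report that ENA accumulation precedes extension in this subset, without claiming that timing proves causation.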